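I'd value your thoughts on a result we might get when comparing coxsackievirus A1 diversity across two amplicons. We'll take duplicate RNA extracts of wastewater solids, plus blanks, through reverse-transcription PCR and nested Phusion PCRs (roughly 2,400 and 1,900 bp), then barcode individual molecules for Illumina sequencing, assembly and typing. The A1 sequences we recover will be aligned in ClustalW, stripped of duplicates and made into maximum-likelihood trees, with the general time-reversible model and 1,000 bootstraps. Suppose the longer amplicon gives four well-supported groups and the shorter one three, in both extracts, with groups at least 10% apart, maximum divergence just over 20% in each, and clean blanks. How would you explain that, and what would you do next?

A difference of one group could arise in tree building, during amplification, or from the viruses themselves. Trees containing only the study's sequences lack a reliable root, so they cannot establish ancestry or match groups to recognised lineages. However, adding references cannot change the distances between existing aligned sequences. A 10% separation represents roughly 190 to 240 differences, far beyond expected polymerase or assembly error. References could alter how the groups nest, but are very unlikely to erase them.

Chimeras deserve a closer look, because nested PCR can join templates before barcoding, and a half-and-half hybrid of parents 20% apart would lie about 10% from each. Such artefacts usually have scattered breakpoints, though. A coherent, well-separated group recovered from both extracts is much more likely to be real.

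The amplicons also sample the population differently. Viruses this divergent can readily differ at primer sites, and a modest disadvantage compounded over two PCRs can remove a lineage reproducibly. Chance loss of a rare template fits less well with agreement between extracts. Alternatively, two groups might differ mainly in sequence covered only by the longer amplicon. If the shorter lies within the longer, that would require a 10% overall difference to be concentrated in about 500 bases, which is implausible. With less overlap, recombination becomes a more credible explanation.

The likeliest reading is that at least four A1 lineages are present and the shorter assay misses one through primer bias. The next step is to trim both sets to their shared region and build one tree, adding references for naming and rooting. A group containing only long-amplicon sequences would support dropout, whereas two groups merging would point to the region sampled. The extra group should then be checked for mismatches at the shorter assay's primer sites, screened for breakpoints, and confirmed by lineage-specific RT-PCR on the original RNA.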